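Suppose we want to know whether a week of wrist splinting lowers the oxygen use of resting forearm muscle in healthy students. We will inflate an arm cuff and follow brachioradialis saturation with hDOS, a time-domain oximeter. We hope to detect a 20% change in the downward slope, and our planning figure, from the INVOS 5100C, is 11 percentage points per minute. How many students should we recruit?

A quick calculation would have you looking for a change of 2.2 points per minute, when you should be looking for about 0.8. Saturation falls and recovers roughly half as fast on hDOS as on that INVOS, or slower, so you could recruit far too few people. Why the instruments disagree is unsettled. Take both the slope and its variability from the same instrument, probe geometry and muscle that you will use. Here, with 2.5 cm spacing, expect about 4 points per minute. Pilot any borrowed figure in a few volunteers, and then calculate your sample size.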